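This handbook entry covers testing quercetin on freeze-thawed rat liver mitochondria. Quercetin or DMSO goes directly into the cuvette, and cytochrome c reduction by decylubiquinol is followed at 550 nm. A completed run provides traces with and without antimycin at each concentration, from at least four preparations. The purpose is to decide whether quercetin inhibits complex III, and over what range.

A quick report of antimycin-sensitive activity alone could call quercetin an inhibitor when it has only raised the background. Matching blanks by dose is insufficient, because side reactions may run faster when the enzyme is blocked.

1. Record the initial total rate T, the antimycin rate B and S = T − B, since S alone hides its origin.
2. Calculate changes from each preparation's DMSO control, with confidence intervals across preparations. The identity ΔS = ΔT − ΔB apportions any loss.
3. Graph all three against dose in identical absolute units. This is the deciding step: lower T with stable B supports inhibition, higher B with stable T suggests interference, and both moving may mean both. A wide interval cannot establish stability.
4. If B rises, test quercetin without mitochondria against cytochrome c, quinol and both, to locate direct reactions. Negative results leave a mitochondria-dependent bypass possible.
5. Check oxygen consumption before making claims about catalysis, because side reactions can also mask inhibition.
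6. Where B explains the loss, say so, and state that inhibition was not established.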